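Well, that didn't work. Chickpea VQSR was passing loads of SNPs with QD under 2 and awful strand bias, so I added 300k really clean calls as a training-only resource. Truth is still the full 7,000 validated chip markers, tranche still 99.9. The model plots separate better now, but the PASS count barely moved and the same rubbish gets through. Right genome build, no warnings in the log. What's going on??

Your truth set is almost certainly dragging the cutoff down. Training sites shape the model, but truth sites decide where the pass line falls. At 99.9, GATK lowers the VQSLOD threshold until all but about seven of your 7,000 markers pass. Some markers that work on a chip look terrible in short reads because of paralogues, repeats or nearby indels, and everything scoring above them gets through too. Your 300k calls improved the ranking, but those same bad markers still set the line.

To check, extract QD, FS, SOR, MQ, DP and VQSLOD at the chip sites and sort by VQSLOD. I'd expect the bottom few dozen to look just like your rubbish. In the tranches file, look for minVQSLod plunging between 99.0 and 99.9.

Then remove truth markers that have QD < 2, FS > 60, SOR > 3, MQ < 40 or over twice the median depth in your data. Because chickpea selfs, also drop those heterozygous in more than about 10% of inbred lines, as they probably mark collapsed paralogues. Use the cleaned markers for both truth and training, keep the 300k as training-only, and rerun with tranches at 99.9, 99.5, 99, 98 and 95. Start at 99, and tighten if the last tranche admitted shows a clear drop in Ti/Tv or a rise in heterozygosity. For a quick test today, just run ApplyVQSR at 99.0 on your existing model.

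If the worst chip sites look clean, check the bad SNPs' own scores. If they're below the cutoff but still marked PASS, make sure ApplyVQSR is using the new recal and tranches files. If they score well, confirm that QD, FS and SOR are among the model's annotations.

Should it still leak, apply those hard thresholds to the whole callset, either after VQSR or instead of it. VQSR never enforces a limit on any single annotation, and hard filtering alone is perfectly defensible in chickpea.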